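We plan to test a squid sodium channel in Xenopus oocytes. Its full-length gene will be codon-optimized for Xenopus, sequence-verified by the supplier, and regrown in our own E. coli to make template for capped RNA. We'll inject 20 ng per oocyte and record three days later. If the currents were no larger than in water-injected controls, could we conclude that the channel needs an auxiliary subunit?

Not yet, because a round of bacterial growth separates the DNA that was verified from the DNA you will use. Long coding sequences can rearrange in that interval, even after optimization. The likely reason is that improving expression can leave repeats or cryptic promoters behind, and bacteria with deletions then gain ground. If your template went that way, the oocytes would receive RNA for a broken channel, and you would go hunting for a subunit without cause.

Whether the squid gene does this is unknown, so digest and fully sequence the very preparation you transcribe. If it is intact, the subunit idea remains one candidate, along with poor expression.

If independent clones keep rearranging, don't rely on another routine optimization. Poison frog NaV1.4 can remain unstable after that treatment, yet is stable when resynthesized to differ maximally from its native DNA. Try the same here. Select the most different synonymous codons, break ties away from the failed version, and order the unchanged protein with automatic optimization disabled. Confirm that the new plasmid survives regrowth before interpreting any silent oocytes.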